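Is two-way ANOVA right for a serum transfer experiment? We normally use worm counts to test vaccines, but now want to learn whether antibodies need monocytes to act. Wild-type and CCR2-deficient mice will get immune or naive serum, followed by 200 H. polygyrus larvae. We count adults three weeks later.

Only if all four groups get that far. Unvaccinated CCR2-deficient mice can die with gut bleeding when larvae emerge, 7–9 days after challenge. Vaccinated ones survive and clear the worms, but serum may not do the same. Evidence is slim, so pilot both knockout groups under agreed humane endpoints, recording survival. If losses occur, collect matched samples on days 5–6 to measure establishment only. Provided immune-serum recipients survive, make their between-genotype difference your main late result, with naive-serum wild types confirming infection. Never score a lost group as worm-free.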